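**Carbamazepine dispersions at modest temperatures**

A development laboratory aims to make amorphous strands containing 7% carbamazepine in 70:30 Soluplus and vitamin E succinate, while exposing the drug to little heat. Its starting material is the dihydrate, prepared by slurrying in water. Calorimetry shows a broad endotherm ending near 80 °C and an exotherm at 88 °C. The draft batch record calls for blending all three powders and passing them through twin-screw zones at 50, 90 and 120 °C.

The order of addition should change. Dehydration leaves carbamazepine briefly disordered and easy to dissolve, but along this temperature ramp it can recrystallize while the Soluplus is still too stiff to absorb it.

Melt the Soluplus and vitamin E succinate by themselves upstream at 140 °C. Cool the later zones and die to about 60 °C, and meter the dihydrate into the cooled melt from its own feeder, immediately ahead of a 90° kneading block. The drug is then worked into fluid polymer just as its lattice collapses.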